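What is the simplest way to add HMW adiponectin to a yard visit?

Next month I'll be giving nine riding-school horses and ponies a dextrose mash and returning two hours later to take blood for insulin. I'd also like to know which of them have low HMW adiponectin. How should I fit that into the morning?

Take an extra tube before you give the mash, after three hours without hay or concentrates, and measure HMW adiponectin in that. By your two-hour return, the median across horses and ponies will be roughly 20–50% higher, even though total adiponectin shows no detectable change. The insulin tube could therefore hide the low animals. You can't work backwards with a standard percentage, because responses vary and about a third don't rise. Bleed first, feed second, and compare the HMW results only with other resting values.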